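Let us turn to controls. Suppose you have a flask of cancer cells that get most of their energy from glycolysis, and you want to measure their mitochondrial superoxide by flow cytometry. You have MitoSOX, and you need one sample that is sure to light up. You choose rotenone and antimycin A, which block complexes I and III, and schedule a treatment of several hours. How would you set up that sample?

Start by asking what the cells will be eating. Leave them in glucose and they may ride out the blockade with hardly any extra fluorescence, even at a high dose. Remove glucose without the drugs and, again, little happens. Do both together and the signal can climb steeply. Our best guess is that glucose provides the ATP and NADPH that keep their defenses running.

So you rinse twice with warm PBS and deliver your inhibitors in glucose-free medium, keeping glutamine and cystine and using dialyzed serum. Wait four to six hours. Give the cells five micromolar MitoSOX for half an hour, still without glucose, then wash and measure. Count only living cells, and cut the treatment short if starvation is killing them.

Now, laboratories do not all agree on this, and it may not hold for your line. On your first day, put vehicle and inhibitors side by side in medium with glucose and medium without it. Those four samples will tell you which control your cells need.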